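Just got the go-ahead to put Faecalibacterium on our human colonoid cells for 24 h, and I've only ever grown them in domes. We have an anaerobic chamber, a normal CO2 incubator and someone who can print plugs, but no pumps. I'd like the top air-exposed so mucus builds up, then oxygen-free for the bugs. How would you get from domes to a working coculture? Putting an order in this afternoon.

I'd grow monolayers on collagen film over 8 µm polyester, airlift them, then plug the top inside the anaerobic chamber and return the plate to the CO2 incubator. The cells get oxygen from below, so you don't need pumps. Standard 0.4 µm inserts can look fine in air, then lose cells under anoxia with bacteria, while large pores alone prevent confluence. Allow about three weeks.

Today, order 8 µm polyester membrane (100,000 pores/cm²), rat-tail collagen I, aminopropyltriethoxysilane (APTES), glutaraldehyde, medical double-sided tape, Matrigel, vasoactive intestinal peptide (VIP), standard inserts, TrypLE, Y-27632, butyl stoppers or O-rings, resazurin and YCFA. Borrow a plasma cleaner, TEER meter and, ideally, an oxygen microsensor.

1. Plasma-treat membranes for five minutes. Apply 5% aqueous APTES for an hour, wash, apply 1% glutaraldehyde for 30 minutes and air-dry.
2. Gel 200 µL neutralised 1 mg/mL collagen on top in a 12 mm mould (30 minutes, 37 °C). Unmould, dry at 40 °C for at least five hours and rinse three times.
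3. Tape to oxygen-impermeable inserts, disinfect with 70% ethanol, dry, rinse and coat with 500 µL 1% Matrigel (30 minutes, 37 °C).
4. Seed small colonoid clumps at about 600,000 cells/cm² in expansion medium. Include 10 µM Y-27632 for two days.
5. Once confluent with rising TEER, around day six, airlift for four days. Feed from below every one to two days with 33 ng/mL VIP and Wnt/R-spondin/noggin medium (20 ng/mL Wnt-3a), since withdrawal reduces viability. Confirm mucus by MUC2 staining.
6. Drop antibiotics at least three days before coculture, and degas plugs and apical medium for 48 hours. Plug about 18 hours early so oxygen falls.
7. In the chamber, add roughly 100,000 to a million fresh bacteria in 100 µL reduced medium containing acetate. Replug and incubate with fresh, oxygenated basal medium.
8. Compare CFU, TEER and whole-membrane coverage at 0 and 24 hours, including uninoculated and unplugged controls.

Filament prints leak and silicone passes oxygen, so use solid, fully cured biocompatible resin with butyl seals. A closable vent prevents pressure damage.

Run a sterile pilot to check oxygen and tolerance of YCFA, diluting it if TEER falls. The film may not suit every donor, so then pilot with bacteria alongside standard inserts. If printed plugs leak, try plain butyl stoppers. Failing that, four to six hours in the chamber is a useful fallback, but the epithelium is unlikely to last 24.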